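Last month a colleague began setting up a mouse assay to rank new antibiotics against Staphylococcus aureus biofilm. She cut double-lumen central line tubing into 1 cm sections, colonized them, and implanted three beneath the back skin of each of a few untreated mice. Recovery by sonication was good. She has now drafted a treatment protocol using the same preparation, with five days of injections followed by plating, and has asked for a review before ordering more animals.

Her preparation is fine for growing biofilm, but it should change before she tests drugs. Under the skin, neither lumen carries any flow, and both can become stopped up with tissue and immune cells. This probably limits antibiotic entry. Sonication would still release the protected bacteria, so she could discard a good compound because its counts resembled the controls.

I recommend the following revision, in which the first and third steps matter most.

1. Slice each section lengthwise before it meets the bacteria. Make sure that the cut opens both channels and gives pieces of uniform size.
2. Leave the pieces in serum overnight, expose them to about 10⁶ cells/mL for 90 minutes at 37°C, and rinse. Plate extras to verify even attachment.
3. Insert every piece, including controls, with its opened channels facing down on the underlying tissue. Correct any flipping or overlap before closing.
4. Begin dosing when untreated counts plateau. Day three is a starting guess that applies to dexamethasone-immunosuppressed mice, so she needs her own time course.
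5. Pilot vehicle against intraperitoneal vancomycin at 55 mg/kg twice daily for five days. This reference suits S. aureus alone and can fail if Candida albicans is also present.
6. At removal, note orientation and plugging, then sonicate and plate. Calculate one mean log10 CFU per mouse, and take the control group mean minus the treated group mean.
7. Include mice sampled before dosing to separate killing from growth suppression, and repeat the work independently.

Evidence for the size of the improvement is thin, and some drugs may enter whole tubes adequately. If vancomycin fails, she should examine access by comparing whole and sliced sections before blaming biofilm tolerance. Her ranking will apply to biofilm in contact with tissue. It will not establish clearance of a closed device, and lock therapy would require an intact vascular catheter model.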